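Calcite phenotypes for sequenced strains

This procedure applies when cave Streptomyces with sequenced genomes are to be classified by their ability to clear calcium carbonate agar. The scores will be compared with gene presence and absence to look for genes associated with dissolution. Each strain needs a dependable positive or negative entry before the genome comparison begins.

1. **Prepare minimal agar with 2 g/l CaCO₃ and no added sugar as the primary medium.** This choice matters most. Glucose, often added to drive acid production, suppresses dissolution by many cave Streptomyces on minimal agar. Using it throughout can put most dissolvers, along with their genes, in the negative group.
2. **Prepare a second set with 5 g/l glucose.** Approximately a tenth of strains clear only with this addition, and mislabelling them would weaken gene associations.
3. **Keep the minimal base for both sets.** Dilute nutrient agar reverses the glucose response and exposes far fewer dissolvers.
4. **Spot duplicates and incubate for 4 weeks at 28°C with uninoculated plates.** The blanks reveal changes unrelated to the bacteria.
5. **Log growth and halos separately.** Where neither medium clears, review growth and the nitrogen source, because unsuitable conditions can resemble an absent ability.
6. **Enter both results for each genome.** This preserves differences in sugar response. Run the primary association on the sugar-free scores, then repeat it counting a halo on either medium as positive.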